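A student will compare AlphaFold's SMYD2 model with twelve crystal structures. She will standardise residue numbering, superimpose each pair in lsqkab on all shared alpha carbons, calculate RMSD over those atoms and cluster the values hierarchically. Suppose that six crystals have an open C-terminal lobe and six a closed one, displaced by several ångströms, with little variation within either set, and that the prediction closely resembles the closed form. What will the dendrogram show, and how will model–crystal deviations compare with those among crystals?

A least-squares fit on all shared alpha carbons cannot align both lobes at once when their relative position differs. It settles on a compromise, so open–closed pairs retain deviations across the protein, whereas pairs in the same state fit closely.

One concern is that this averaging could hide the lobe movement. As a rough estimate, moving a third of the residues by 4 Å gives an overall RMSD of 1.5–2 Å after refitting. The distinction would blur only if variation within each set approached that size, and it is stated to be small.

Another is that pairs may share different residues, or that loops and termini in the complete prediction may inflate its deviations. Residues missing from a crystal are excluded from that comparison, however, and a few differing loops are unlikely to outweigh a displaced lobe, particularly as the prediction closely resembles the closed form.

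The dendrogram should show two main branches, one containing the six open crystals and the other the six closed crystals plus the AlphaFold model. The model may sit among the closed structures or join just outside them. Its RMSDs to closed crystals should be small, roughly 0.5–1 Å, similar to or slightly above those within that set. Its RMSDs to open crystals should be larger and about equal to the open–closed crystal values. Model–crystal deviations will thus fall into two groups spanning much the same range as those among crystals, with the larger values reflecting conformational state rather than prediction error.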